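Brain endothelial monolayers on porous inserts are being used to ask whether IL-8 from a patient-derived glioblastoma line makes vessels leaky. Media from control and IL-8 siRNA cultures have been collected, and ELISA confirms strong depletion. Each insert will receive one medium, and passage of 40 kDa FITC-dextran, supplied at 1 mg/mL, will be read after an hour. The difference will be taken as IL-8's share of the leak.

A quick comparison at full strength could assign IL-8 almost no share even if it drove the entire leak. To see why, let the fractional response be R = C/(C + K), with C the IL-8 concentration and K the concentration giving half the maximum.

Suppose, purely for illustration, that control medium contains 80K and knockdown leaves 8K. The responses are 80/81 and 8/9, or about 0.99 and 0.89, a gap easily lost among variable inserts. Twenty-fold dilution gives 4K and 0.4K, so the responses become 0.80 and 0.29. The same depletion now produces five times the gap. Real medium also contains factors such as VEGF that can add to the masking.

It follows that both media should be compared at one dilution just below the control plateau. Start near 1:20, mixing 50 µL with 950 µL serum-free medium and scaling for the inserts. That figure rests on one cell pairing, so first titrate control medium from neat to 1:100 or beyond. Fix the dilution before replicating, report any neat result too, and limit the conclusion to the dose tested.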